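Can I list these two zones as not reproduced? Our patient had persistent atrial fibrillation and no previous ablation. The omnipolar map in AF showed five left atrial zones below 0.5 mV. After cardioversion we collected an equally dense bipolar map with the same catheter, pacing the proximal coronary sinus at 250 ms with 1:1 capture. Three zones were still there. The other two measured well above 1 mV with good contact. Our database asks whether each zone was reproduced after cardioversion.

Yes, enter those two as not reproduced and the other three as reproduced. A vanished zone is ambiguous when the only reference is sinus rhythm or slow pacing, such as 600 ms, because some tissue loses voltage only at rates approaching AF. That calls for an additional fast map. You already paced at 250 ms with full capture, so rate-dependent tissue had its chance to show itself, and those two zones stayed normal. Your direct comparison stands at three out of five. Note the pacing site and interval with the entry.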